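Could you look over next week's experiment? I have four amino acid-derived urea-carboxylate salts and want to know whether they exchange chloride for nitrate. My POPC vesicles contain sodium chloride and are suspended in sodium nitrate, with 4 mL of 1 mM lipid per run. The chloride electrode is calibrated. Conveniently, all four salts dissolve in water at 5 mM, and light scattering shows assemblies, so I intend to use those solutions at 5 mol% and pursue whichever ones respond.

An efflux trace arises only after a compound leaves its stock, reaches the bilayer and moves chloride across it. A flat trace cannot tell you which stage failed. Salts like yours can be silent from plain water although they transport from DMSO, so I would revise the plan.

1. Screen from 5 mM solutions in neat DMSO, added undiluted while stirring. Do not discard any compound on a water result alone.

2. Use 80 µL initially, giving 10 mol%. Move to 160 µL and beyond if equal volumes of DMSO leave the vesicles tight. Your proposed dose could miss modest activity.

3. Fit blank-corrected efflux at 270 seconds to the Hill equation. Quote the dose for 50% efflux with the stock's solvent and strength.

4. On one vesicle preparation, compare equal doses from DMSO, water and 95:5 water/ethanol.

Keep that last step, because findings elsewhere are mixed and your salts may behave differently. The water/ethanol mixture can match DMSO for some such compounds in a pH-gradient assay, and nobody knows why that outcome differs.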